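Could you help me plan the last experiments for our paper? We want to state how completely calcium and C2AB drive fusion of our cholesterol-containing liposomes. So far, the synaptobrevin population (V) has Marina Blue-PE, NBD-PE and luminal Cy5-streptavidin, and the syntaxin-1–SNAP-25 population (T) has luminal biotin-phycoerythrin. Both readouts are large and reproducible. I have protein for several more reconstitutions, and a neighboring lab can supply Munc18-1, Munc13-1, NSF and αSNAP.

Spend that protein on running the reaction with the probes reversed. With C2AB, both readouts can become much weaker when the labels change populations, which more replicates or leakage controls would never show.

1. Make four batches together. V1 and T2 get 1.5 mol% of each lipid dye plus trapped Cy5-streptavidin. T1 and V2 get biotin-phycoerythrin.
2. Use 1:600 protein:lipid, 4 µM of each content probe during loading and 0.25 mM lipid per population. Excess Cy5-streptavidin may worsen content asymmetry.
3. Verify that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. A mismatch could imitate an orientation effect.
4. Run V1 + T1 beside V2 + T2 in every condition, across independent preparations. Include 5 µM external unlabeled streptavidin, except in the content signal's detergent calibration.
5. Borrow the four proteins for a reference reaction, which should be nearly symmetric.
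6. Calibrate lipid FRET at several dye densities in both membranes. Use E = 1 − F/F₀, where F and F₀ are dilution-corrected donor intensities before and after detergent. From density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% at your density.
7. Titrate each content probe against the other. Expect Cy5-streptavidin to saturate near 1:1, while phycoerythrin can still add signal at fourfold excess.

The comparison in step 4 decides what you can claim. Show both orientations separately. If they differ beyond preparation variability, quote neither one, nor their average, as the extent of fusion. Suspect lipid transfer or uneven participation, although both explanations are unproven. If they agree, use the content signal and calibrations to support your estimate. Lipid composition may affect the asymmetry and no general correction exists, so do all of this in your cholesterol mixture.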